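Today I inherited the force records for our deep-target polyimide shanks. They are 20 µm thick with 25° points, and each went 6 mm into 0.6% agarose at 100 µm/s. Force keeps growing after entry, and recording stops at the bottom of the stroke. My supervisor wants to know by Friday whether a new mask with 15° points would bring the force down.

Sharpening should help most if these tips are making conical cracks and packing gel ahead of them, which can steepen the slope tens of times over. But ours are already thin and sharp enough that I would expect straight cracks and almost flat force over the first 1.5 mm. Six millimeters is an extrapolation. Sharp probes can gain severalfold in force over that distance, and labs get conflicting results, so I need to see what ours do.

I can calculate φ = Ke/Ki, the slope after puncture over the slope before, for every trace. Exceeding about 0.3 would not prove cones, because friction raises it too.

So I will repeat the full stroke on camera with DiI (2 mg/mL in ethanol), track the tip against the stage, and keep recording through withdrawal. I will film lubricated shanks as well, since their cracks might differ.

Straight cracks with a large pullout force would send me toward a coating. Cones and a lagging tip would justify trying the new mask.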